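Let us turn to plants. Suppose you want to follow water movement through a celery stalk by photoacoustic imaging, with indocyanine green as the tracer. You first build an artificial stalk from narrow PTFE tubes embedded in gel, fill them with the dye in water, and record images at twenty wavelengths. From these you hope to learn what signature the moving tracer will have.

Think about how much wall that dye meets. Surface area per volume is four over the diameter, so a 0.8 mm channel offers about twelve times as much as a centimeter cuvette. Indocyanine green clings to PTFE, and we infer that it aggregates there. Its two bands become more alike in height, and its maximum moves roughly 20 nm toward the red. You wanted moving tracer, and you may be measuring a coating.

How would you tell? Give three more identical channels water, copper sulfate and nickel sulfate, matching the salts to the dye's peak absorbance. Scan everything together and look at the channels end on. Filled salt discs beside a dye ring reveal adsorption. If every absorber is hollow, question the imaging.

Now average each complete channel, wall included, and remove the background. Multiply by copper's cuvette absorbance divided by copper's signal, wavelength by wavelength. When nickel recovers its cuvette shape and the tracer fails to, investigate the dye and plastic.

The evidence here is narrow, and it tells us nothing about celery's own vessel walls. Those need a separate check.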